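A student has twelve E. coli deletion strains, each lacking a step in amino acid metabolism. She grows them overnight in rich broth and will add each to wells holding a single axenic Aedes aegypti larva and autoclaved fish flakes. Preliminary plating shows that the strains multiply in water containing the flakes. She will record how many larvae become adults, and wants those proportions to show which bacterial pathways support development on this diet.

Inoculate every strain at about 10³ CFU/mL. Larvae eat both the cells added, I, and those produced in the well, G, so the broth-grown share is roughly I/(I + G). Suppose G is 10⁸ per mL. Adding 10⁸ makes that share half, whereas adding 10³ makes it one in 100,000. Broth-grown cells probably supply nutrients that mutants cannot produce on flakes, which would explain why heavy inocula can hide defects completely.

This argument establishes no optimum, so check that wild type supports reliable development. Count bacteria in water and washed larvae to detect poor growth or colonization, and keep 10⁸ as a rescue comparison.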